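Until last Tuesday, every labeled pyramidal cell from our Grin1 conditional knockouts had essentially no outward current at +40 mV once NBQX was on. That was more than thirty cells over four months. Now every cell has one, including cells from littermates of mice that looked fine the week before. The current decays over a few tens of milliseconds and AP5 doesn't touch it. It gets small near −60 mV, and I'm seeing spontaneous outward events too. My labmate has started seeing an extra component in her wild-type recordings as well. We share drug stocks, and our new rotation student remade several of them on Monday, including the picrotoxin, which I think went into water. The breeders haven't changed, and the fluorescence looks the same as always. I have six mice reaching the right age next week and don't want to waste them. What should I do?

Remake the picrotoxin, because this is almost certainly unblocked GABA-A current. Picrotoxin dissolves poorly in water, and an AP5-resistant current that shrinks near −60 mV, with spontaneous outward events and the same problem on your labmate's rig, fits inhibition well. Your mice are very likely fine.

Make a 100 mM stock in DMSO (about 60 mg/mL) and dilute it 1:1000 for 100 µM. Alternatively, add 60 mg of powder per liter of ACSF and stir until fully dissolved, allowing at least 30 minutes.

Test it this week on a spare animal. Record the current at +40 mV in NBQX and AP5, then wash in fresh picrotoxin or 10 µM gabazine. Both the evoked current and the spontaneous events should vanish within about ten minutes. If only gabazine works, use that next week and replace the picrotoxin powder. If neither works, remake the NBQX, AP5 and ACSF from powder.

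I'd replace Monday's other stocks anyway, and confirm that fresh AP5 blocks a wild-type NMDA current, since a bad stock would make that test meaningless. Flag both your and your labmate's recordings since Tuesday for exclusion, and go through the recipes with the student, adding the solvent to each. Once the current disappears, use the six mice as planned.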